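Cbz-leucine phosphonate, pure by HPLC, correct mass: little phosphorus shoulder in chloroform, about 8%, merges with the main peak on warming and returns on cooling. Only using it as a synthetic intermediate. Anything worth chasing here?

No, carry on with it. That behaviour is typical of carbamate rotamers. Rotation about the Cbz carbon to nitrogen bond is slow enough at room temperature for phosphorus NMR to see two conformers, and warming speeds their exchange until the signals merge. A minor population of around 8% is quite ordinary for Cbz aminophosphonates in chloroform.

An impurity could drift under the main peak on warming, but with clean HPLC and the correct mass, that is much less likely. With just the one stereocentre, it can't be a diastereomer either, and the two enantiomers would normally give the same signal.

A few things are useful for the next steps:

- Treat both signals as product when calculating purity or equivalents. Another column would only cost you material.
- Report the shifts as major and minor rotamers, and keep the warm spectrum as support. Small companion signals for the NH or alpha proton have the same explanation.
- Expect the shoulder to disappear when the Cbz comes off.

If you next couple the racemic amine to a chiral amino acid, you will probably see two phosphorus peaks again, this time at roughly 1:1. Those will be diastereomers, so they won't coalesce on warming and may separate by HPLC.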